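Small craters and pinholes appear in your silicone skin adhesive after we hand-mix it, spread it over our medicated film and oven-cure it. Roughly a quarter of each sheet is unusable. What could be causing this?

The likeliest cause is air from hand mixing, which expands and bursts in the oven as the silicone sets. Volatiles escaping from your medicated film come next, followed by poor wetting or contamination.

To tell them apart, coat clean plain polyester with both your usual mix and a degassed portion. Spread the degassed mix on your normal medicated film and on an extra-dried piece too. Inspect all four under low-angle light before and after curing.

- If degassing clears the defects, the cause is trapped air. Use a container about five times the mix volume and apply vacuum until the foam rises and collapses, usually within 5 to 10 minutes. Without vacuum, centrifuge for a few minutes. Pour in one pool, spread slowly and rest the coating for 5 to 10 minutes before heating, keeping within the pot life.
- If holes appear during heating, only on the medicated film, and extra drying helps, suspect residual solvent or moisture. Dry the base longer and cool it before coating. Start the cure at 40 to 50 °C until it gels, then finish at your normal temperature. Gentler heating also helps if the drug itself is volatile, but check its assay afterwards.
- If craters open within a minute or so of spreading, even after degassing, the silicone is pulling away from the surface. A central speck suggests dust, while a clear centre suggests oil, release agent or exuded excipient. Keep the film covered, use clean tools and compare with a placebo to see whether the drug formulation contributes. A slightly thicker coat often helps.

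Wet or greasy craters suggest that your film is inhibiting the cure, so try a drier base and a thicker coat. If the silicone coats well on polyester but still craters on your film, the last resort is to cure it separately on a compatible fluorosilicone liner and laminate it on with a roller. Already cured silicone can bond poorly to an acrylic film and stay on the skin, so peel samples from a test surface to check that the layers stay bonded. Avoid ordinary siliconised liner, which it can stick to permanently.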